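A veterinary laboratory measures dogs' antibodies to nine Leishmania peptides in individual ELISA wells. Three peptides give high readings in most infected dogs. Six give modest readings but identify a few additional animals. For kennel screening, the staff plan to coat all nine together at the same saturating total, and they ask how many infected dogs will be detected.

ELISA color comes from antibodies that withstand washing, often by holding two identical peptides.

**Will every previously detected dog remain positive?** Probably not. Despite excess antigen, pooled signal typically falls below a dog's best single reading, likely because two-armed binding becomes rarer.

**Which peptides belong together?** Start with the three strong ones. Modest responses can vanish, and each addition dilutes the rest.

**How is detection established?** Laboratories disagree about small pools, so test each pool beside individual wells on the same sera, giving it its own cutoff from uninfected dogs.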